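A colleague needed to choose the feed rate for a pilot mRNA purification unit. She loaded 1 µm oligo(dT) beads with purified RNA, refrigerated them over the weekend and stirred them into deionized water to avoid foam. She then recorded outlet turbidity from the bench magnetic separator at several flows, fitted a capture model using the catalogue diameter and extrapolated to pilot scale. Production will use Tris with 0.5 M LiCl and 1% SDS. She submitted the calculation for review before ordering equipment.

The order should wait, because the proposed feed rate may be too high. Loaded beads can agglomerate to about 3–6 µm within minutes in water, even under hard stirring. In the production buffer, dispersed beads remain around 1.1 µm despite the salt. Her model may thus credit single beads with the easy capture of agglomerates.

The essential correction is to repeat the runs with loaded beads in production buffer and design for single-bead capture. Checking plain carboxyl beads would give false reassurance, since they remain separate in water.

The weekend matters too. Three days of refrigeration can leave agglomerates of 5–10 µm even in lysis buffer. Frozen and dried stocks also need redispersion, with freeze-dried material calling for ten seconds at about 1,350 kW/m³ in 15 mL.

Before every run, she should probe-sonicate 0.4 L of feed for one minute at about 50 kW/m³. The delivered power follows from the warming of water as P/V = ρ·cp·ΔT/Δt, with density ρ and specific heat capacity cp. Starting at her highest concentration, where growth is quickest, she should size the stirred suspension at once and at five-minute intervals, backed by microscopy.

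Sizing must continue through the separation, because agglomerates give less turbidity per unit mass and are retained better. Both effects flatter the separator. Any drift calls for further sonication or a fit using the measured distribution.

She should then assay binding capacity. It should tolerate the gentler treatment, but nothing is established about stronger sonication, drying or the integrity of bound RNA.

These expectations come from a single bead type with purified RNA, so real lysate and dilute wash and elution buffers need their own checks. Linking by RNA and protection by SDS are only inferred, and unloaded oligo(dT) beads and SDS-free buffer would help test them.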